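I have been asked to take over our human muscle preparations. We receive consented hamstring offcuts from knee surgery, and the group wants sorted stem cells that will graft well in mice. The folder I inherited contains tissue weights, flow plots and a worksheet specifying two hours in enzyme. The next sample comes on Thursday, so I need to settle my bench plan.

Those two hours worry me most. In mouse muscle stem cells, digestion activates p38 and JNK within 40 minutes, pushing them towards activation and death. Ice at the end cannot undo that. I need both kinases blocked from collection onwards and a much shorter digestion.

On Thursday I will add inhibitors from DMSO stocks, with full strength meaning 10 µM SB202190 for p38 and 2.5 µM SP600125 for JNK.

1. I will collect the tissue in HBSS with 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
2. I will mince it in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
3. I will incubate at 37 °C, shaking gently every 10 minutes.
4. At 20 minutes, I will let the pieces sink and draw the liquid into ice-cold HBSS/BSA with full-strength inhibitors. The pieces get fresh digestion mix for a final 20 minutes.
5. I will combine the fractions, filter at 40 µm and spin at 300 × g for 10 minutes.
6. I will lyse red cells for 10 minutes at full inhibitor strength and wash at one-tenth.
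7. I will stain on ice for 45 minutes, keeping full strength in the staining, sorting and collection buffers. Mouse gates would miss these cells, so I want live, lineage-negative, CD34-negative events positive for CD29, CD56 and α7-integrin.

The human evidence is thin and does not separate the drugs from the timing, so I will process part of the sample with DMSO alone. The treated portion should show weaker phospho-HSP27 and phospho-c-JUN staining after digestion, with better viability and yield per gram. FOS induction or an early PAX7 drop would not mean failure. If too few cells come free, I will run a time course and take the shortest digestion that supplies enough.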